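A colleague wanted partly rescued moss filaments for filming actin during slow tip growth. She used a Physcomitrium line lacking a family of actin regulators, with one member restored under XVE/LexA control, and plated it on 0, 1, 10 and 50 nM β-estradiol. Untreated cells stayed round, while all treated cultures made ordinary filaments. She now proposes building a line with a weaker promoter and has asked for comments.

Rebuilding is premature, because the intermediate states probably lie in the untested interval below 1 nM, where doubling the dose can change development. Replate on 0, 0.02, 0.07, 0.2, 0.4, 0.6 and 0.9 nM. Choose the filming dose by cell shape, as RT-qPCR may not distinguish these cultures. This range comes from a single construct, so shift it in twofold steps if needed. Before calling induction saturated, also compare 5 nM with 1 µM, and titrate from 1 nM to 1 µM if expression or rescue increases.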